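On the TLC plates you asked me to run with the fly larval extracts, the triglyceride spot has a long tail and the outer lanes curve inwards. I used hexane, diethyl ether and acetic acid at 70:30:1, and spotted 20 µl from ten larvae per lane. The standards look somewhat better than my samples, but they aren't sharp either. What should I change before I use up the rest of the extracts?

Load much less, in a smaller spot, and saturate the tank. Your solvent mixture is fine. Larvae are rich in triglyceride, so the tail is most likely overloading, while curved outer lanes and soft standards point to solvent evaporating from the plate during the run.

Line the tank with filter paper, add fresh solvent to about 5 mm deep, and leave it tightly closed for 30 minutes. Put the origin 1.5 to 2 cm from the bottom and keep lanes 2 cm from the sides. Apply samples in chloroform, about 1 µl at a time, drying between additions so that spots stay under 3 mm. Damp silica also blurs spots, so bake the plate at 110 °C for 30 minutes and let it cool somewhere dry.

Before committing the rest, run one test plate with a single extract at a half, a fifth and a twentieth of your present load, beside 5 to 10 µg of standard. If the tail shrinks with dilution, use the lowest load that shows clearly. If it persists beside a sharp standard, suspect carried-over water or salts, and repeat the Folch wash on an aliquot, dry the lower phase and redissolve it. If even the standard stays fuzzy, try a fresh box of plates.

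Meanwhile, keep the extracts in glass under nitrogen at −20 °C.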